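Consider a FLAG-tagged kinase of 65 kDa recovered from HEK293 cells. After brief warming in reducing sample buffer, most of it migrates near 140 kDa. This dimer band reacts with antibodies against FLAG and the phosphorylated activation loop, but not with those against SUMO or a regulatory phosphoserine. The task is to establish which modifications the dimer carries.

Convert the dimer to monomers before scoring either modification as absent. An assembly that withstands SDS can conceal some epitopes on a blot while displaying others, so the activation-loop signal does not vouch for the other antibodies.

Recover the kinase with NEM and phosphatase inhibitors, and divide the washed beads into five equal portions. Warm one as before. Heat the rest in 2× SDS loading buffer (125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue), trying 5, 15, 30 and 60 minutes at 95°C. These times are only starting points, since the evidence is sparse and no universal condition exists.

On a FLAG blot, find the earliest time at which nearly all dimer has become monomer. Run this sample next to the briefly warmed one and apply all four antibodies. Signals that emerge on the released kinase support masking, with each SUMO adding roughly 15–20 kDa. Verify SUMO with a SUMO protease. If modified monomers are already plentiful, isolate the dimer first. Accept a negative only after successful dissociation, with a working positive control.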